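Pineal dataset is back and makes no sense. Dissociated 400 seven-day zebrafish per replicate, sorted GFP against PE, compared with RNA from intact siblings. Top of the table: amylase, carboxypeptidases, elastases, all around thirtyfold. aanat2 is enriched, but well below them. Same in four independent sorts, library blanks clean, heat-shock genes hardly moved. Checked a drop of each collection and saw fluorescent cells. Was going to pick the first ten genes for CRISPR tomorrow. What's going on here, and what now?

Hold the CRISPR order. Those are exocrine pancreas genes, and the likeliest explanation is that acinar cells are being collected in every sort, so replicates agree. They are packed with enzyme mRNA but make up little of a whole larva, so even a minority in your sample can push those genes above real pineal markers. Neither gating against PE nor seeing fluorescent cells in a drop rules this out.

There are three routes worth checking, and your results don't yet distinguish them:

- The transgene may also be weakly expressed in pancreas. Image the abdomen of transgenic larvae at high exposure beside non-transgenic siblings.
- Autofluorescent gut or acinar cells may be entering the gate. Run an equally large non-transgenic preparation, and tighten the gate if events appear.
- Acinar material may be sticking to real positives. Look for attached cells under brightfield, and add washes, a viability dye and strict singlet gates.

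The practical fix for all three is to start from heads, cut just behind the eyes, and compare GFP-positive with GFP-negative cells from the same suspension. Check aanat2 and prss1 by qPCR before making libraries.

The current data still contain pineal signal. Remove pancreas, gut and liver genes using a larval atlas such as Daniocell, and favour candidates expressed alongside aanat2 and exorh, searching at least as far down the table as those two. Confirm pineal expression by in situ before choosing your ten, since qPCR on the sorted RNA would reproduce any contamination.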